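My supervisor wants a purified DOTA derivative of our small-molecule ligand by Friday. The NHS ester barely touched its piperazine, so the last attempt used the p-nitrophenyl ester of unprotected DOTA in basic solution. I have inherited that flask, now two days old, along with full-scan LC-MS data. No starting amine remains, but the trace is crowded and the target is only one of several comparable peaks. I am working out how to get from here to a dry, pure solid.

A crowded trace from this reagent can consist largely of the desired conjugate with one to three additional p-nitrophenyl groups on its chelator. They are presumably esters of the spare carboxylic acids, and heat cleaves them. Going straight to the column would cost me whatever share of the conjugate is in those forms.

First I will calculate the neutral masses, M = amine + 386.18 + 121.02n, for n = 0 to 3, and extract their ions. Doubly charged ions should lie 60.5 apart, and the adducts should follow the product on C18. Their origin is unsettled and their abundance may depend on the reagent batch, so if I find none, I will simply purify.

If they are there, the important step is to stir the reaction at 70 °C for 3 hours. I must do that before evaporating or acidifying, because losing the base should slow cleavage. I do not know how our ligand handles warm base, so an aliquot goes first.

Next I will rerun a cooled sample, looking for the adducts to vanish and the product to grow. Rising p-nitrophenol tells me little, since leftover reagent releases it too. If adducts linger, I will keep heating, check hourly and stop at any sign of degradation. A little water might help a very dry mixture, but that is untested and belongs in an aliquot.

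Then I will cool the flask, strip the solvent and run C18 HPLC in water/acetonitrile with 0.1% TFA, watching 317 nm for p-nitrophenol. I will freeze-dry the fractions that are at least 95% pure and contain neither adducts nor metal complexes.

These heating conditions are workable rather than optimized, and the gain is not well quantified. My own peak areas will give an estimate, bearing in mind that nitrophenyl groups inflate the adducts' UV signals.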